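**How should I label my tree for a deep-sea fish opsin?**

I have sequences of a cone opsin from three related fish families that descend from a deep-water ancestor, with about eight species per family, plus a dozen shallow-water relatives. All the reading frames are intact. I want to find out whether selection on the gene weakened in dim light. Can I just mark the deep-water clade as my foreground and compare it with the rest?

**Best answer:** Only as a first pass. RELAX would fit one intensity parameter, K, to all three families. One could push it significantly above 1 (intensified) while another lies below 1 (relaxed), even with intact reading frames. A tiny p-value won't rule that out.

Add a run for each family, internal branches included. Always designate the shallow-water fishes as the reference, keeping the other two families out of both sets, and correct for multiple testing. Quote the overall K if directions match, and give family-level results if they don't. A nonsignificant family may simply lack power.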